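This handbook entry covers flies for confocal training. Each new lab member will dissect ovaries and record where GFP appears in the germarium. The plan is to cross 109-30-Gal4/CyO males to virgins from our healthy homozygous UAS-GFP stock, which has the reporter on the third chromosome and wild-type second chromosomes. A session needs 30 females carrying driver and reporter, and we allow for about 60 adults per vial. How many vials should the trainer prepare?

Use ordinary Mendelian ratios for this cross, following these steps.

1. Read both genotypes, because an enhancer-trap chromosome can act as a mutant. Our driver is inserted in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608. When those two CyO stocks are crossed, few or no adults carry both insertions, although simple segregation predicts a third. The report is brief, so survivors cannot be excluded. Pairing a driver with a mutation, a deficiency or an insertion that might affect its host gene therefore calls for a small complementation cross before scaling up.

2. Note what will lie opposite the driver here. The reporter stock supplies a wild-type second chromosome, with intact *sick* and no recessive lethal. The concern in step 1 does not apply, so there is no need for mapping or a preliminary survival test.

3. Work out the useful fraction. Every offspring receives one copy of UAS-GFP from its mother. Half receive the driver from their father and have straight wings, while half receive CyO. Only one parent is balanced, so no CyO homozygotes are lost, and the straight-winged share is one half.

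4. Allow for sex, since only females provide ovaries. One quarter of all adults will be straight-winged females, or about 15 in a vial of 60.

5. Divide the requirement by that yield. Thirty females at 15 per vial takes two vials on average. Actual counts scatter around the average, so a third vial provides spares.

6. Collect the straight-winged daughters for dissection. Their wings are enough to identify them as carrying both driver and reporter. Their curly sisters have the reporter without the driver and will not show the driver's pattern.

Prepare three vials for each session and proceed with the cross as planned.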